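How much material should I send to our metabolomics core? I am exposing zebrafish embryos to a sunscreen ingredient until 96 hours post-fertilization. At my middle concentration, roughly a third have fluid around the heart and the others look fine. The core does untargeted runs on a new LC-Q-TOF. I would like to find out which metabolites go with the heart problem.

Most people would pool a few dozen larvae to guarantee signal. That mixes your swollen fish with the unaffected ones, and a sensitive Q-TOF may give just as many filtered features from a single animal.

Send one scored larva per tube, 8–12 per condition, covering both appearances. Have each extracted in 500 µL of 80% isopropanol, and pool spare controls for quality control only.

Experience differs among labs, so try one, two and ten larvae first. Stay with singles unless they clearly lose filtered features or metabolites you need.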